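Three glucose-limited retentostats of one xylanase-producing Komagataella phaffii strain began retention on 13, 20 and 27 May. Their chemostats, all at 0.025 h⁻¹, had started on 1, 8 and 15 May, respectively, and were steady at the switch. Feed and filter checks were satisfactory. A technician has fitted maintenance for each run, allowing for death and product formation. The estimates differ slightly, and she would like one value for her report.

Question 1. What is the usual approach, and when does it fail?

Answer. Runs that reached steady state are averaged. This can fail when chemostat durations differ, because a longer slow phase can raise subsequent maintenance and reduce viability.

Question 2. Does that concern apply here?

Answer. It does not. Although the dates are staggered, each chemostat lasted twelve days, or about seven volume changes, so none was prolonged.

Question 3. What should she report?

Answer. She should treat the runs as ordinary replicates and give their mean and standard deviation, stating the shared duration.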